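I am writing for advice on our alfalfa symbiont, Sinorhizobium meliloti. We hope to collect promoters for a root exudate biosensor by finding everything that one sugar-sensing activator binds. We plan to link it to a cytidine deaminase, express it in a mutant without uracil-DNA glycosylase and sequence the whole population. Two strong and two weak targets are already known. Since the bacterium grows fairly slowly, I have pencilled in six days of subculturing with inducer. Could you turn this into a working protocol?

Each variant read begins when the tethered enzyme turns an exposed cytosine into uracil and replication fixes it as thymine. How many such reads you eventually see also depends on how well that cell's descendants grow. They may carry harmful edits elsewhere, which is probably why bulk editing can reach a maximum after about a day and then fade across promoters despite continued induction. The mechanism is not settled, and your organism may peak at another time, so replace the six days with a measured harvest point.

First, build the fusion with a very active deaminase and a short linker, placing the enzyme at the terminus opposite the DNA-binding domain. Prepare the parent, an empty-vector strain and a strain expressing the deaminase alone as controls.

Second, induce three separate cultures at an OD600 of roughly 1.0. Every 12 hours, transfer one volume into four volumes of fresh inducing medium, checking that the density recovers between transfers. Even this mild regime permits losses.

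Third, and most importantly, locate the maximum. Store a pellet at each transfer for three days. Amplify all four known promoters, Sanger sequence them and chart the most edited base of each. Extend the series only if the values are still climbing. If all four drop together, that need not mean your plasmid has failed. Should a pilot be impossible, 24 hours is the best available guess.

Fourth, sequence the three pellets from the maximum to about 100-fold depth. Retain their shared C-to-T and G-to-A changes, discard those in any control, and treat sites that recur with unrelated regulators as doubtful.

Finally, scan 100 bases upstream and downstream of promoter edits for a motif, and verify binding directly, for example by gel shift. Choose sensor promoters through those follow-up tests, because editing percentages do not report affinity and some real targets will stay unmarked.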